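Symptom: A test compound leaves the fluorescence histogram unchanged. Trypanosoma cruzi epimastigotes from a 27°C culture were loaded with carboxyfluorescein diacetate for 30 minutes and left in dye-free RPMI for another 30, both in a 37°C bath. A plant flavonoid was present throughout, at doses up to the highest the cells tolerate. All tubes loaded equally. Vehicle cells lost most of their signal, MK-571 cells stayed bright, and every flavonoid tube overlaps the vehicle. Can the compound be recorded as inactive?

Overlapping histograms arise when treated and control cells take up similar amounts of dye and then lose it at similar rates. Either the compound leaves export running, or the controls export so little that blocking them makes no visible difference.

The second explanation is a concern when epimastigotes are assayed only at their growth temperature of 27°C, where real inhibitors such as probenecid can barely move the histogram. Here, however, loading and efflux took place at 37°C. The vehicle cells emptied and MK-571 held the dye in, so there was plenty of export to inhibit. The dose series also reached the tolerated limit.

Score the run as usual. Set a gate at the vehicle's 95th percentile and subtract the vehicle's positive percentage from that of each treated tube. Divide each treated median by the vehicle median. If independent cultures give net percentages near zero and ratios near one, record no detectable inhibition of carboxyfluorescein efflux at these doses at 37°C. The assay needs no correction.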